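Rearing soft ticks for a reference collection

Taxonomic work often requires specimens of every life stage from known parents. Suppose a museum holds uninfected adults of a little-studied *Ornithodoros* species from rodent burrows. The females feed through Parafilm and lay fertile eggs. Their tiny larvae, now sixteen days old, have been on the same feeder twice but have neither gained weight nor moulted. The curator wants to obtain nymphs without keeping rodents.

A feeder that suits adults may be unusable by their offspring. In the related *O. tholozani*, larvae appear too small to attach to membranes, yet they engorge when left in blood overnight. Immersion is unnecessary for species whose larvae feed well through membranes or moult without a meal. These larvae have done neither, so it is worth trying, although its success in another species cannot be assumed. Begin with a few tubes at the *O. tholozani* settings.

1. Keep the larvae in the dark at 25°C and 80% relative humidity, and use them 14–32 days after hatching.
2. Obtain heparinized bovine blood that is no older than one week and has tested negative for *Borrelia* by PCR.
3. Pipette 100 µL into a 1.5 mL conical microcentrifuge tube and put five larvae directly into the liquid. This is the essential step, because it removes the need to attach.
4. Stand the tube in a 35°C water bath overnight, noting the start and finish times.
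5. Draw off the blood, wash the larvae three times in phosphate-buffered saline, and dry them on tissue.
6. Move each engorged larva to a separate tube with two lid holes, covered from inside with breathable tape. Return it to the holding conditions.
7. Give unfed survivors another opportunity after a week.

Express deaths and engorgement as fractions of all larvae immersed, and moulting as a fraction of those that engorged. Swelling alone does not show that the meal supports development, so commit more larvae only after nymphs emerge.

The ideal duration is unsettled even for *O. tholozani*, and younger larvae, larger groups and shorter exposures have not been validated. Effects on later behaviour are also unknown. Record the feeding method with each specimen so that future users know how it was reared.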